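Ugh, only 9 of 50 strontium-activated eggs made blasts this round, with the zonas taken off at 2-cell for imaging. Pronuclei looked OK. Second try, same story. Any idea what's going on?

My first suspect is haploidy if you left out cytochalasin, since haploids make nice pronuclei but few blasts. If you included it and saw two pronuclei, I'd bet on the zona removal.

1. Check ploidy. One pronucleus plus a second polar body usually means haploid. Use 5 µg/ml cytochalasin B for 4 to 6 hours from the start of activation, wash well, and keep eggs with two pronuclei.
2. Go easier on the zona removal. Pull embryos out of acid Tyrode's as soon as the zona goes, or try 0.5% pronase. Culture them in individual microwells so the blastomeres stay together and neighbours don't fuse.
3. Cut the imaging stress. Use less light and longer intervals, avoid 405 nm, and check stage temperature, CO₂ and evaporation.
4. Use fresher eggs, about 14 to 16 hours after hCG, since aged ones activate readily but develop poorly.

Next round, divide one batch into zona-intact in the incubator, zona-free in the incubator, and zona-free on the scope, about 20 each. Good diploids should give roughly 70% or better, so the first group that drops identifies the step. If all three fail, suspect ploidy, eggs or culture, and a few fertilized controls will tell you whether it's the culture.

If removal is the culprit, try leaving the zonas on, as most fluorescence imaging works fine through them.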